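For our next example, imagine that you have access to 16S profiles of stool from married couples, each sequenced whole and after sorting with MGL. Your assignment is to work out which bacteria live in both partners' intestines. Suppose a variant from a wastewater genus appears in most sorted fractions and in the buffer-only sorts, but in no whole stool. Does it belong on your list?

Leave it off. If you were searching for MGL binders, a recurring variant seen only after sorting could be valuable. You would keep it unscored and test the matching species in culture for staining blocked by GalNAc and by EGTA.

But your assignment asks who lives in these people. Binding cannot answer that, however convincing it is, and the buffer-only sorts point to an outside source. Ordinary suspicion of contaminants is exactly right here. Remove the variant and compare the partners using their whole-stool profiles.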